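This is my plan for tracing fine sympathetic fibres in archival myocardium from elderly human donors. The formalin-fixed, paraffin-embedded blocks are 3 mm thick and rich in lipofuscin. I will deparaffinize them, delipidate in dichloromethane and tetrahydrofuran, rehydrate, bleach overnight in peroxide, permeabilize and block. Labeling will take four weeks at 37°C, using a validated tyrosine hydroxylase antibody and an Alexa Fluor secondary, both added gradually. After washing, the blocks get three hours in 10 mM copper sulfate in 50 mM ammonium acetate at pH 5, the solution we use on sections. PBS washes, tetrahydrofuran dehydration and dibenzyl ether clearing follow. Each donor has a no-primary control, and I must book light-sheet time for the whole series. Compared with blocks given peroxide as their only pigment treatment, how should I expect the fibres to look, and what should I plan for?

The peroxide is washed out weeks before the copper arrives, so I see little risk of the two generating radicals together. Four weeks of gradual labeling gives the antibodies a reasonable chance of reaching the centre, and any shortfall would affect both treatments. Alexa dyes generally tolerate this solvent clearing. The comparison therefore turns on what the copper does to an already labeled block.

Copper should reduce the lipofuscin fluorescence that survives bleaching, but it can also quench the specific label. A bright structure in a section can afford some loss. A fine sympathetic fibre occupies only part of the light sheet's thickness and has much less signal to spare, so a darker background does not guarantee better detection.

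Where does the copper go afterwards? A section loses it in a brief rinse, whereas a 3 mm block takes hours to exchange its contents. The label will therefore spend longer with copper than it does on our slides, though that alone does not tell me how much signal I would lose. Limited experimental evidence in thick, solvent-cleared tissue indicates that copper given after staining can suppress the specific signal along with the background. The mechanism is unproven, and results differ between labs. As written, my protocol risks fainter fibres than peroxide alone, with no gain in contrast.

Does the copper need to meet the label at all? Its target is pigment that is there from the start, and in practice the suppression lasts through weeks of staining and clearing. I will move it to just after bleaching. The blocks will get two one-hour PBS washes, three hours in the dark in 10 mM copper sulfate in 50 mM ammonium acetate at pH 5, two more one-hour washes and an overnight wash, before permeabilization and antibodies.

Before booking the series, I will compare matched pieces given copper first, copper last and peroxide only, measuring fibre signal and background separately at identical settings. With copper first, I expect the granules to dim while the fibres hold.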